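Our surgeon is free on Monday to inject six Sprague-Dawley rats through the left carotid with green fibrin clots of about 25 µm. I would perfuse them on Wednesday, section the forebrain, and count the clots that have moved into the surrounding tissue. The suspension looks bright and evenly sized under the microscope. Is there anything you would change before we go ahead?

Perfuse on Monday. Unlike mice, rats can lose clots this small from vessels and tissue within 24 hours, so Wednesday's sections may be blank. The evidence is limited, so use these six as a pilot, taking two immediately, two at one hour and two at three hours. Add a low, counted dose of red polystyrene microspheres to prove delivery, and exclude brains with hardly any. Divide later clots per microsphere by the immediate value to estimate how much remains. To study movement out of vessels over days, follow the microspheres themselves.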